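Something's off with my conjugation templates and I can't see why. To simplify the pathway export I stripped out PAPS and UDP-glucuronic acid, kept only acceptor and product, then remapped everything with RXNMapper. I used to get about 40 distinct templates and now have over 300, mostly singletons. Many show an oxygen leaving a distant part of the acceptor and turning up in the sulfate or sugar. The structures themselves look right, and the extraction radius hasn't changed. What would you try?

Remapping with RXNMapper after removing the donors is almost certainly the cause. The product now contains atoms with no source among the reactants, which is probably why it borrows acceptor oxygens to fill the sulfate or sugar. Each wrong assignment creates a different reaction centre, hence the singletons.

1. Go back to the original mapped reactions if you have them, extract templates there, and strip cofactors only for the export, without remapping.
2. Otherwise, restore PAPS and UDP-glucuronic acid, along with PAP and UDP as products, and remap. Try 20 bad cases first. If the oxygen jumps persist, compare software versions and standardisation with your earlier run.
3. If the full cofactors map poorly or exceed the token limit, balance with small stand-ins, such as sulfur trioxide for sulfation, or glucuronic acid with water as a byproduct. Check that the linking oxygen in O-conjugates comes from the acceptor.
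4. If you must keep only acceptor and product, replace RXNMapper for this step. Match the whole acceptor as a substructure of the product, transfer those atom numbers, and leave the added group unmapped. Where that match fails, try maximum common substructure alignment or LocalMapper, which both tend to cope better with unbalanced metabolite pairs, and check them on your bad cases. Confirm that your extractor accepts unmapped product atoms.

Add a check that no bond between acceptor heavy atoms breaks and exactly one new bond joins the acceptor to the conjugating group. You should return to roughly 40 templates, and any remaining singletons are worth inspecting individually.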